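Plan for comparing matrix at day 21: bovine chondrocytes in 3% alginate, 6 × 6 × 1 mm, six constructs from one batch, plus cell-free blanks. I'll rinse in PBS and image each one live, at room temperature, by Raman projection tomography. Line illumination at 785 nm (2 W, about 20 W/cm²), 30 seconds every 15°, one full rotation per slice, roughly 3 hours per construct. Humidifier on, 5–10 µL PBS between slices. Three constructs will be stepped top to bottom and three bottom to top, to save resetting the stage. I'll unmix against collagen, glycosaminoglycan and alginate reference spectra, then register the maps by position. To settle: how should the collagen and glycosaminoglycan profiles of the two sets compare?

The two sets should give the same collagen and glycosaminoglycan profiles once registered by position, within normal construct-to-construct scatter. They come from one batch, and three hours at room temperature adds or removes very little compared with 21 days of matrix deposition.

Scan direction would matter if the laser progressively altered the matrix, producing opposite top-to-bottom trends in the two sets. Although 2 W sounds large, water absorbs only about 2–3% per centimetre at 785 nm, and rinsed alginate with chondrocytes contains little pigment. Over 1–6 mm of gel, that means roughly 5–30 mW absorbed. Losses to the air and mount should limit warming to a few degrees, perhaps ten at worst, and the temperature will level off within minutes. Starting from room temperature, the construct should stay below its culture temperature, well short of denaturing collagen or degrading glycosaminoglycan. Humidification and added PBS limit drying.

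Keep both stepping directions and pool all six constructs, using the blanks to check the alginate unmixing.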